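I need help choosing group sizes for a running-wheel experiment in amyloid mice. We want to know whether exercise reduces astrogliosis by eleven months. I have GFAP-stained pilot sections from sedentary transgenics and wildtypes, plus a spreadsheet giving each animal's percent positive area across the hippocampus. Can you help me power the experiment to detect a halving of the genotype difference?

Settle the endpoint first. GFAP loss away from plaques can cancel or outweigh focal gains, making your genotype gap misleadingly small or even negative. Return to the pilot masks and keep only connected objects above a fixed cutoff, initially 1400 µm². Per mouse and subregion, calculate 100 × summed stained area / summed region area, before and after filtering. This divergence is not universal, so verify the clusters against your images and vary the cutoff. If the response is focal, use the clustered measure's difference and variance for power, and plan to report both regionally.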